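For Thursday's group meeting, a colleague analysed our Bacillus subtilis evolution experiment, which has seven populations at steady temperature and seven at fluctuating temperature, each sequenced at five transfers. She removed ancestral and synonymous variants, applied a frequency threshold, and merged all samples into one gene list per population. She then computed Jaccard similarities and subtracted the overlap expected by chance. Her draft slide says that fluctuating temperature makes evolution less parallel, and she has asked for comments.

Review: The slide needs one more comparison before it can make that claim. The merged lists include mutations that appeared at one transfer only, whether short-lived variants or miscalls. Whenever these add a gene to just one population, they increase the denominator of J = |A∩B| / |A∪B| and leave the numerator alone. If they double the union, J halves, with no change in the lasting mutations.

Her precautions do not cover this. A variant can clear the threshold once and vanish, and chance overlap between short lists drawn from thousands of genes is far too small to make up the loss.

She should return to the filtered variant table and count how many transfers each individual mutation appears at within its population. Counting by gene would let different one-time mutations pass as persistent. Alongside her present lists, she should build lists from mutations seen at least twice, whether or not they fixed. She should then check whether the number of genes each population loses follows temperature regime, coverage or sequencing run.

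For each version, she should take mean J among steady replicates minus mean J among fluctuating replicates. The test should reassign whole populations to treatments, since each population contributes to several pairs. Both differences belong on the slide with their P values, and any statement about lasting parallelism should rest on the persistent lists.

If the difference falls towards zero and the fluctuating populations lose more genes, one-time mutations probably account for it. If it holds, they are not the whole explanation. The size of this effect varies, so only her rerun can tell us, and losing significance would not establish equal parallelism.

Finally, she should try adding back high-frequency mutations that first appeared in the fifth sample, which could not have been seen again. Widely spaced samples can miss real adaptation, while hitchhikers and mapping errors can pass the filter.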